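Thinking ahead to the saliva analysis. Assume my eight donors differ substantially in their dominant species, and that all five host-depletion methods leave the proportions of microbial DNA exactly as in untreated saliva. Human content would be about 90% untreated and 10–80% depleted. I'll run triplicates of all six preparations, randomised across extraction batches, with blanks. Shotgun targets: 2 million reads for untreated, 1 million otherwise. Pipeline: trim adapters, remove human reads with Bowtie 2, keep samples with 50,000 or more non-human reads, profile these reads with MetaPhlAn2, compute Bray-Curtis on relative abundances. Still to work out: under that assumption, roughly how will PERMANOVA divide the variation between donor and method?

Donor should take nearly all the variation, roughly 90% or more, with method at about 1% or less and the remainder being technical scatter. The exact figures depend on how different the donors are and how tight the triplicates turn out.

By assumption, all six preparations from a donor contain the same microbial proportions. Human reads are removed before profiling and abundances are renormalised, so host content does not enter Bray-Curtis directly. Different dominant species will put donors far apart, and randomisation keeps extraction batch from tracking method.

Could unequal microbial depth create a method effect? Untreated samples should give about 200,000 non-human reads, and depleted samples about 200,000 to 900,000. All sit well above the 50,000 cutoff, so filtering should not selectively remove any preparation. MetaPhlAn2 uses only the small fraction of reads that hit its markers, so shallower samples will miss some rare species. However, even 200,000 reads should give roughly thousands of marker hits, enough to estimate the abundant species that drive Bray-Curtis. A depth range of at most 4.5-fold will shift profiles only slightly compared with the distances between donors.

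For the 144 samples, I'll fit donor plus method, restrict permutations to within donor when testing method, and report R² alongside P, since tight replicates can make a tiny effect significant. The ordination should show eight donor clusters, with the preparations overlapping inside each.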